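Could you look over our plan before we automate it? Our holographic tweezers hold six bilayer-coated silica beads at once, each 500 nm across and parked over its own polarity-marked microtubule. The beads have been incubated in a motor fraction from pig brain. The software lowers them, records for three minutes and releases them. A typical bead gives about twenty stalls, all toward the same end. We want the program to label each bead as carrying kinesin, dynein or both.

Add a loop before the release. Raise the beads clear, blank the traps briefly so they tumble, track and recapture each one, and return it to its own microtubule. A parked bead presents only a small patch of surface, so twenty matching stalls amount to one look at that patch, even with a fluid coating.

Have the program count active placements as its trials and assign "both" once a bead has stalled clearly in each direction. Require at least six before any single-motor label, and more if one direction dominates across beads.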